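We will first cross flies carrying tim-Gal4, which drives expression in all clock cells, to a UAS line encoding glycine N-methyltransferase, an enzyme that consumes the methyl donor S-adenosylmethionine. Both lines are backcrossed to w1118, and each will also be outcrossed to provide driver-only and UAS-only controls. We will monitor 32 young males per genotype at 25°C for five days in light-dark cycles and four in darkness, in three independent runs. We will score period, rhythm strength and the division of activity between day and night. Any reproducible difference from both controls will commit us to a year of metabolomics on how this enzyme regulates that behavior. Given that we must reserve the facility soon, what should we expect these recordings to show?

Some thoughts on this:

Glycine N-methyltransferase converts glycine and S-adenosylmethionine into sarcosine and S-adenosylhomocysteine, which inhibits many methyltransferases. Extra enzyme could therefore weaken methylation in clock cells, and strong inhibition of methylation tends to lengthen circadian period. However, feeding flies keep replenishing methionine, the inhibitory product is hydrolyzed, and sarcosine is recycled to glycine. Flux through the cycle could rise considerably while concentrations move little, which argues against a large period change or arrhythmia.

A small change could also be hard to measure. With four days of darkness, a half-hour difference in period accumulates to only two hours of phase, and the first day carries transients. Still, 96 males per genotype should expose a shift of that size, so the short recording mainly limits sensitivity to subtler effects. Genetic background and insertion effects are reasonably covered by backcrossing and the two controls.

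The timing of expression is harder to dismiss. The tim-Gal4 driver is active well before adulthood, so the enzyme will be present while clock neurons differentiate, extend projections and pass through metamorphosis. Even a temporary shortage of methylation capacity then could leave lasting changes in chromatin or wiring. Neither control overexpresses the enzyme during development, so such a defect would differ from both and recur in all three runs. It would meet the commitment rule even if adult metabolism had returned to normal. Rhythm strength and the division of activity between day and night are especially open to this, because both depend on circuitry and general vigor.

The controls also lack something more basic, since neither makes any Gal4-driven protein at any age. The comparison therefore confounds this enzyme with the burden of producing an extra protein in clock cells. Replication would preserve that confound, and so would restricting expression to adults.

Whether the burden alters behavior cannot be read from the crossing scheme. It is an empirical feature of tim-Gal4, so far thinly documented, that even unrelated proteins can redistribute activity between day and night while period and rhythm strength stay normal. Driving a harmless reporter alongside the enzyme would reveal this directly.

The likeliest outcome, with moderate confidence, is an intact clock and possibly a reproducible day-night shift that other proteins would also cause. Add background-matched UAS-lacZ and UAS-luciferase crosses, with their UAS-only controls, to every run, and commit the facility only if the enzyme differs from these as well as from its own controls. If it does, confirm the effect with adult-restricted expression before starting adult metabolomics.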